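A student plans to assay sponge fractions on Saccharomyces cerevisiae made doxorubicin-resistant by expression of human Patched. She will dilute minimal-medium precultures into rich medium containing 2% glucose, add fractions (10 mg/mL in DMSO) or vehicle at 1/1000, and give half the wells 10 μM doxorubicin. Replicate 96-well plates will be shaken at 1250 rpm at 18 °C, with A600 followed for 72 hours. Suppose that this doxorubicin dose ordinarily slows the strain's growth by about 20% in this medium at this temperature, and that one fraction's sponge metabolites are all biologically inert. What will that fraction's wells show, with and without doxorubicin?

Her A600 readings will mainly reflect light scattered by yeast, so with inert metabolites the question is whether anything else she adds changes growth or the optics.

DMSO can affect membranes, growth and drug sensitivity, but in yeast that generally takes concentrations of around a percent or more. Her dilution gives 0.1%, roughly tenfold lower. The vehicle wells also receive the same amount, both with and without doxorubicin, so even a small solvent effect would not be attributed to the fraction.

An inert fraction could still be coloured or precipitate. At a final 10 μg/mL, though, it would probably contribute a few hundredths of an absorbance unit at most, which is small beside a grown culture and would show in the initial reading. Doxorubicin absorbs mainly near 480 nm and adds very little at 600 nm at this dose. Neither should appreciably distort the growth curves.

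You should therefore expect that fraction's wells to track their matching vehicle controls. Without doxorubicin they will grow normally, and with it they will show the usual slowing of about 20%, with no additional inhibition. The gap will be clearest during active growth and may narrow as the cultures plateau. She should score the fraction as inactive, since that 20% is the drug's own effect and a hit would have to deepen it.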